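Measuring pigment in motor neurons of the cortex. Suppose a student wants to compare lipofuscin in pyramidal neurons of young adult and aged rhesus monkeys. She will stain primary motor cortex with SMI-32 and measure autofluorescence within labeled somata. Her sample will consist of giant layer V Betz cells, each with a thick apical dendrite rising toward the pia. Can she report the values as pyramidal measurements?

She can. SMI-32 needs corroboration when a claim rests on sparse, ambiguous overlap, as in rhesus areas 46 and 24, where it also labels dendrites of some large multipolar ErbB4-positive cells. Such overlap counts as pyramidal only with support from confocal shape and an independent marker.

Her cells, however, are Betz cells, whose size, laminar position and apical dendrites make them unmistakable. A second marker is unnecessary. She should outline each soma, measure the pigment with identical settings in both age groups, and report the results as pyramidal.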